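The control activity in a dissociation experiment is there to fill time while other volunteers are made to feel detached from themselves. A nature film, watched alone in a dim room, produces some detachment too, perhaps through passive absorption. A disappointing gap between groups can therefore mean that both have responded.

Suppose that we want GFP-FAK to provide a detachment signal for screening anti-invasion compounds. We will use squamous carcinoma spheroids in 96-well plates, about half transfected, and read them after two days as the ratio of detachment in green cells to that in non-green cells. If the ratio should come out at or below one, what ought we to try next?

The denominator comes from inside the treated sample, and when a reference rises with the treatment, even a strong effect gives a feeble ratio. The non-green cells are our film audience, with the difference that they may outdo the treated group. Imaging evidence, so far mostly qualitative, indicates that they are the main escapees from FAK-transfected spheroids. We might abandon a working assay.

Change the baseline before changing the construct, since this ratio can show suppression where there is stimulation. Give GFP-only spheroids their own wells, with the same size and transfection efficiency. Subtract their detached fractions from those of FAK spheroids for the total, positive and negative populations. If the total rises reproducibly across transfections, use that difference as the screening signal.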